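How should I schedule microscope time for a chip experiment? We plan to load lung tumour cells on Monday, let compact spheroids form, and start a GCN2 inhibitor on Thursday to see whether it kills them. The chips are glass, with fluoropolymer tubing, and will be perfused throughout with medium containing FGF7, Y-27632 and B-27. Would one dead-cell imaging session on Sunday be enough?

Best answer: Drug absorption into silicone is the familiar chip problem, but yours are glass. The timetable has a different gap, which is that an anti-death supplement is never turned off. Cells continuously supplied with protection may withstand an otherwise lethal treatment, and imaging them more often won't reveal what would have happened unprotected.

With Y-27632 flowing all week, healthy spheroids on Sunday could be mistaken for resistant ones. In colon spheres, it can eliminate the core killing that GCN2 inhibition causes within three days, with no starvation applied. Results from different labs are mixed, and I can only suspect the same in lung cultures, so schedule a direct test.

Add a flush before Thursday's dosing and note its duration, as the time needed is unknown. Feed four separate sets of channels with vehicle or drug, each with and without Y-27632. Book enough time on Sunday to image cores and rims in all four, checking that withdrawal alone preserves viability and compaction.

If nothing dies, allow a follow-up for TP53 status, which appears to matter in colon cells, and for blockade of starvation-induced ATF4. If the drug kills only without Y-27632, put the flush into every later run.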